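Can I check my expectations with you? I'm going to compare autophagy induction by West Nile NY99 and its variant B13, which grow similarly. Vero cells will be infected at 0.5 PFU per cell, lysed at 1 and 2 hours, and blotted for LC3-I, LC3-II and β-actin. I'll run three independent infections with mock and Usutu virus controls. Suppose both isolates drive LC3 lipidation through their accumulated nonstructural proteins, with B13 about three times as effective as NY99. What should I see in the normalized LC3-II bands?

Let's draw the infection timeline and mark where the proposed cause appears. During the first hour or so, virions attach, enter endosomes and fuse. They bring a genome and structural proteins, so the nonstructural proteins must be made from scratch. By 2 hours, we have only the first translation from a few incoming genomes. Substantial accumulation needs RNA replication, which takes several more hours, and the proteins usually become readily detectable at roughly 12 to 24 hours. Both of our samples therefore come before the stimulus we want to compare.

Could that early trickle be enough? At 0.5 PFU per cell, Poisson statistics give us about 39% of cells productively infected, and the blot averages them with the rest. To raise the whole band by half, those cells would need to more than double their LC3-II with almost no nonstructural protein present. That is very unlikely, even with B13's threefold advantage.

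We might also wonder whether entry or the medium change could shift LC3-II. Either could cause a small bump, but handling affects a matched mock too, and an entry response would not measure the mechanism we have assumed. Usutu follows a similar timetable, so it won't serve as a positive control this early.

We should therefore expect LC3-II/actin to be about the same in mock, NY99, B13 and Usutu at both times, near 1 when normalized to mock, with no threefold difference. That would say nothing against the hypothesis. Let's sample at about 12, 24 and 36 hours with time-matched mocks, ideally at 3 to 5 PFU per cell, and blot NS1 or NS3 to confirm comparable accumulation. Paired wells given bafilomycin A1 for the last few hours will separate increased lipidation from reduced turnover. We should then see B13 exceed NY99, although basal LC3-II will probably keep the raw band ratio below three.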